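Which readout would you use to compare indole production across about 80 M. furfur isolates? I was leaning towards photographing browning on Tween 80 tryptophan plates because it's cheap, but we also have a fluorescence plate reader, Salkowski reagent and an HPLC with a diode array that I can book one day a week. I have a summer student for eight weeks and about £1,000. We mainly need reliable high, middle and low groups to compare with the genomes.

I'd photograph all 80, but on peptone-free mDixon, since Tween 80 agar can make capable producers look weak, at least at low tryptophan. Validate the groups by HPLC on about 20 spanning the range. Browning is only a proxy for indoles, but Salkowski favours indole-3-acetic acid and its relatives, and bulk fluorescence suffers from quenching by pigment.

Pilot 0.1, 0.25 and 0.5 g/l tryptophan and choose a dose where colour hasn't saturated. Use a standardised washed inoculum and one isolate per small plate, because pigment diffuses. Run three independent batches at 30 °C with shared reference isolates. Photograph on days 4 and 8 under fixed lighting and exposure, measure darkness in ImageJ against tryptophan-free controls, and record growth so that slow growers aren't scored as low producers. Retest pale isolates for ten days on a glucose, salts and lipid medium containing sulfate.

Pilot the HPLC by week three, using ethyl acetate extracts on C18, and spend the money on plates, solvents and a few standards. Freeze agar from every isolate, so that if colour and peak areas disagree, you can rank them all by HPLC with overnight runs.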